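When driving Ca²⁺ entry with a light-activated STIM1 actuator, it is unsafe to assume that responses rise with expression and then plateau. In a β-cell line, an actuator that relies on endogenous Orai gives smaller responses in cells with a brighter expression reporter, so picking the brightest cells selects weaker responders. Success in HEK293T is no guide, because nearly all those cells respond and extra ORAI1 adds nothing.

In the β-cell line, co-express the species-matched channel on the same transcript, for example as hBACCS2-IRES-ORAI1-IRES-mCherry. Many cells then respond across the expression range. As a starting protocol, load 2.5 μM Fluo-8/AM in the dark 24–36 h after transfection. Stimulate and image at 488 nm and 0.2 Hz in room-temperature Ringer's solution containing 2 mM CaCl₂, and measure ΔF/F at 100 s. Count and exclude cells with high resting Ca²⁺ or responses beyond the dye's range, but keep nonresponders.

STIM1 opens Orai channels, and activation depends on their ratio. In strongly expressing cells of this line, the supply of usable Orai limits the response. Why responses fall instead of leveling off is unknown, but adding the channel helps whatever the reason.

In a different system, plot each cell's ΔF/F against reporter brightness from an actuator-only recording. If responses fall with brightness, compare with added ORAI1.

The decline and its rescue are established for transiently expressed hBACCS2 in HIT-T15 cells imaged with Fluo-8. Primary β-cells, other β-cell lines, stable expression and other STIM1 actuators are untested, so treat the relationship between expression and response as open there. The actuator alone works in most HEK293T cells, COS-7 cells and hippocampal neurons. The fly pair, dmBACCS2 with dOrai, also works across expression levels in the β-cell line, and gives faster, larger responses than hBACCS2 alone in all these cell types. Keep its DNA dose modest, which reduces its dark activity in HEK293T.

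By default, co-express the matching Orai in this β-cell line, use the actuator alone in cell types where it already works well, and choose expression levels by measured response instead of brightness.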